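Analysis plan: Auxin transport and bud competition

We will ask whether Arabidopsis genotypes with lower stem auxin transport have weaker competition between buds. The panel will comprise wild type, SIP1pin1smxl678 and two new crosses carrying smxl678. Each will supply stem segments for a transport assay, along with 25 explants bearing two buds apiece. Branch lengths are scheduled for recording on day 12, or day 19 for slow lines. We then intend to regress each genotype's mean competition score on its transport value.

Growth order must be established before any score enters the regression. The relative growth index (RGI) is the longer branch's length divided by the sum of both, from 0.5 for equality to 1 for complete dominance. In SIP1pin1smxl678 explants, one bud often dominates, stops, and is followed by the other, which pulls final RGI down. Treating that value as weak competition could create or conceal a relationship with transport. Whether the new crosses share this behavior is an open question, so they need the same scrutiny.

1. We will measure both buds every day until scoring.
2. We will calculate RGI only where at least one bud has grown faster than 2.5 mm/day, reporting the percentage of such explants separately.
3. We will plot top against bottom length for each explant, connecting consecutive days. A diagonal track means simultaneous growth, an axis-hugging track means dominance, and a turn from an axis toward the diagonal means a handover.

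The plots supply no corrected score. Genotypes without handovers will enter the regression using final RGI. Those with handovers will be presented separately, with trajectories beside their scores, and will not count as weak competitors.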